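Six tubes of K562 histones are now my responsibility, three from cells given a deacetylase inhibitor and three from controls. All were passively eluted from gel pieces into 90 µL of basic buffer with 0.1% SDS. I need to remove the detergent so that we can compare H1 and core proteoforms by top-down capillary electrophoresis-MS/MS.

Above all, I must precipitate with 25% trichloroacetic acid, adding 30 µL of 100% (w/v) stock per tube, icing for 30 minutes, and spinning. That keeps H1, and the pellet will redissolve. Cold acetone is just for rinsing that acidic pellet, and must evaporate before any basic buffer returns.

Precipitating these alkaline eluates with acetone could hide H1 and scatter +98 Da satellites among my acetylated forms, even if I worked fast and cold. The evidence is modest, so I will check a processed standard for both problems.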